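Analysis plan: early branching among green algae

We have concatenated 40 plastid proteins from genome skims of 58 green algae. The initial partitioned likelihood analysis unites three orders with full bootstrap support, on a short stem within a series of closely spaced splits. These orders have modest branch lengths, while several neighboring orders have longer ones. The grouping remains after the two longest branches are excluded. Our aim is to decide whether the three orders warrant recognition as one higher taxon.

The deciding test will be whether divergence alone predicts the grouping. Slow lineages can be left together by ancestral similarity when faster ones attract each other. Concatenation can reinforce this bias if rate differences extend across the plastid genome, and excluding two extremes leaves moderately fast lineages in place.

We will first test each taxon's composition against the mean by chi-square, which addresses compositional bias only. We will then count unique substitutions at columns invariant in all but one or two taxa, accepting two changes only when clearly independent. Well-covered columns will be used so that missing data do not mimic slowness.

Next, we will generate 100 random sequences of alignment length with average amino acid frequencies. Each will enter its own parsimony search with 20 random addition orders. Attachments to tips and stems will indicate divergent branches. Taxa or groups receiving at least 5% will be removed and the process repeated for about four rounds, because moderate branches emerge only after extreme ones are gone. As chance attachment nears the cutoff, we will compare ranks.

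Because close relatives conceal each other's divergence, both measures will be repeated with each remaining order's slowest member. This pass will count single unique substitutions only, with a few outside taxa defining conserved columns. We will reestimate likelihood branch lengths, compare terminals with internodes, and map known functional differences.

We will report the group as indistinguishable from artifact if its orders consistently rank slowest, particularly with the next slowest as sister. The same applies if they are locally fastest or if function predicts them. Established groups will face identical scrutiny. Otherwise, acceptance will be provisional, subject to model and sampling checks, with corroboration sought from nuclear genes, indels or introns.

These diagnostics cannot show that the group is false. Their cutoff is heuristic and their evidence base is thin, so we will also check whether individual proteins give consistent rankings.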